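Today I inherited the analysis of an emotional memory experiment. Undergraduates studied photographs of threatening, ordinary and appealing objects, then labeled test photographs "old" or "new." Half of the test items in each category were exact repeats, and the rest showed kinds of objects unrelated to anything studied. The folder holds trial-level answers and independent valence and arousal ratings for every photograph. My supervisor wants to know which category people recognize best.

A person can call a near copy of a studied picture "new" for two reasons: they recall the original and see a difference, or they fail to recall it at all. When a test contains such lures, crediting every rejection rewards forgetting along with precise memory. It then needs a separately scored "similar" answer, which can even change which category comes first.

Does that apply to my folder? Every unstudied photograph is unrelated to the studied set. None has an original to recall or a change to notice, so "new" is simply correct. Forgetting shows up as a missed repeat and is counted as an error. This is ordinary recognition, and standard signal detection analysis suits it.

1. For each participant and category, I will calculate the hit rate, H = P(old | repeat), and the false alarm rate, F = P(old | unstudied). Each category gets its own F because people may be readier to call threatening objects old.
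2. To avoid rates of zero or one, I will add 0.5 to every count of "old" answers and 1 to every corresponding trial total.
3. I will calculate sensitivity as d′ = z(H) − z(F) and response criterion as c = −[z(H) + z(F)]/2, where z is the inverse of the standard normal cumulative distribution.
4. I will compare d′ across categories with a repeated-measures ANOVA and corrected paired comparisons, reporting H, F and c alongside it.
5. Before crediting valence for any difference, I will inspect arousal, which often runs higher for negative pictures. Within each category, I can compare high- and low-arousal halves matched on valence ratings.

The existing answers are sufficient, and nobody needs retesting. I will write up the result as recognition of studied objects, which is what my supervisor asked about.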